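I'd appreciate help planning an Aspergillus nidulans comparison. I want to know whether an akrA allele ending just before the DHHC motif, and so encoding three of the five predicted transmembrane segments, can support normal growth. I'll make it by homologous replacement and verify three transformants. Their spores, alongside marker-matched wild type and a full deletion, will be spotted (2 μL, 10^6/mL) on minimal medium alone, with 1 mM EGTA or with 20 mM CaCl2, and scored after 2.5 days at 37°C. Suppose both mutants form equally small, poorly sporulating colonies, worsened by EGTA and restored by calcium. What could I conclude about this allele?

AkrA is a DHHC-family palmitoyltransferase, and the cysteine in that motif forms the acyl intermediate needed to transfer palmitate to substrates. Your allele removes the motif and everything after it, so any product should lack that activity. The experiment asks whether the remaining N-terminal portion can nevertheless support growth.

The comparison is well suited to that question. Homologous replacement tests the allele at its own locus, the marker-matched wild type accounts for marker effects, and agreement among three verified transformants makes an incidental mutation unlikely. The deletion shows what complete loss looks like on the same plates. Matching it on plain medium, under calcium chelation and with added calcium is stronger evidence than a small colony on one medium would be. Plain medium is especially informative because the mutants are impaired but have room to get worse, as EGTA shows, or better, as calcium shows.

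The shortened protein might be unstable or misplaced, since it also loses two predicted transmembrane segments. That would matter if you wanted to attribute the defect specifically to the DHHC motif. It does not alter your conclusion about the allele, because it fails to support growth whether its product is absent, mislocalised or simply inactive.

You could therefore conclude that the truncated allele cannot support normal growth or sporulation on minimal medium and behaves as a null under the conditions tested. It provides no detectable function beyond the full deletion. Worsening with EGTA and rescue by 20 mM CaCl2 indicate that both mutants need more external calcium, consistent with impaired calcium uptake or homeostasis. The portion from the DHHC motif to the C terminus is needed for normal AkrA function.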